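Dear colleague,

At a glance, mitochondria purified from flies without the parkin gene suggest that little is amiss, since they carry barely more of a damage tag than normal. Yet the tag is abundant in the whole fly. It marks bloated, ruptured mitochondria, and these are probably thrown away during purification.

Serum offers a companion case. Precipitate its proteins with solvent, and many small molecules give weaker signals than if you had added acid first. They probably ride into the waste on proteins from which acid would have freed them. In both cases, the preparation seems to choose what gets measured, which brings me to your proposal.

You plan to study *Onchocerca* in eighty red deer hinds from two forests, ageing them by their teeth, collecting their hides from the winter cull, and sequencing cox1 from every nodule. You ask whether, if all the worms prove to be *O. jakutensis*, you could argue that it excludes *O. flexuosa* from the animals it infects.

Your purification will be done by whoever skins the deer. The hide is your retained fraction, and the carcass corresponds to the waste. As it happens, *O. jakutensis* nodules travel with the hide, whereas *O. flexuosa* nodules tend to stay embedded in the back-muscle fascia. A hind carrying both would therefore often appear to carry one. Your result could arise even if mixed infection were the rule, so it would demonstrate neither exclusion nor rarity.

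You can't dissolve a deer as you would a fly, or free its nodules with acid, so you must examine both parts. Arrange to see each carcass before trimming, matched to its hide. Search the inner hide, then the fascia from shoulder blades to sacrum and the thighs, and identify worms from each. Use only animals examined on both surfaces when you count single and mixed infections.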